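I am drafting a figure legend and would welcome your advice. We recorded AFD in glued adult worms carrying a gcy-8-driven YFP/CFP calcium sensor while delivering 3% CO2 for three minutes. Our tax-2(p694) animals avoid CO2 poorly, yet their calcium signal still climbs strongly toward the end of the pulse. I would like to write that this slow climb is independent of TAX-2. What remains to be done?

That claim needs the null, tax-2(ot25). The promoter allele p694 can disrupt behavior without acting as a null in AFD, where the late rise is enhanced in p694 but absent in ot25. Image both with the same sensor. Score the initial dip, late rise, and removal spike separately, since neither allele eliminates everything. For the rise, calculate (Rf − R0)/R0, taking Rf from the pulse's last 30 seconds and R0 from the 30 seconds before onset. The null weakens gcy-8 expression, so genotype dim animals, lengthen exposures with matched controls, and check that a normal rise would exceed the noise.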